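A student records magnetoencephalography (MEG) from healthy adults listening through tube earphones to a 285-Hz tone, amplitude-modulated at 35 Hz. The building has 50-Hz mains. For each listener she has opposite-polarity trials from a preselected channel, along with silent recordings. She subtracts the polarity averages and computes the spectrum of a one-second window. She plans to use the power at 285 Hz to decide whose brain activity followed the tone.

**1. How do peaks in these spectra arise?**

Neurons phase-lock to frequencies in the sound. Modulation adds sidebands at the carrier plus and minus the modulation rate, so this tone contains 250, 285 and 320 Hz. Locking to any of them is a frequency-following response, whether recorded magnetically or electrically.

**2. Whom could her plan misclassify?**

It would miss healthy listeners whose response is detectable only at a sideband. They are probably few, but evidence is thin, so she should retest any she finds.

**3. What rule should she use?**

She should discard 250 Hz, a mains harmonic, and test 285 and 320 Hz in everyone. She divides each target's power by the mean of 20 neighboring bins free of responses and mains harmonics. Either ratio exceeding 4.05, the F(2, 40) cutoff at 0.05/2, counts as a response. Equally many silent epochs let her estimate false positives, and a clamped-tube recording checks leakage. Only when both targets fail should she report "not detected," which does not establish impairment.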